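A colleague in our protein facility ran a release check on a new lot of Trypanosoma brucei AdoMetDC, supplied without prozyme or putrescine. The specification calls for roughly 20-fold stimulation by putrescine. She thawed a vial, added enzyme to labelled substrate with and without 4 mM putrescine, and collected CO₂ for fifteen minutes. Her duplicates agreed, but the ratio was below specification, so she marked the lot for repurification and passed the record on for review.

The lot may be sound. This enzyme seems to respond slowly even to millimolar putrescine, so testing it straight after thawing can make good protein look unresponsive. Before repurifying, she should hold two capped, substrate-free portions at 37°C for two hours, one with 4 mM putrescine and one with buffer. She should then add warm substrate, keeping putrescine constant, and recalculate the blank-corrected ratio. Evidence for that timing is limited, so she should confirm that longer warming adds nothing and that basal activity, reportedly unaffected, matches that of freshly thawed enzyme.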